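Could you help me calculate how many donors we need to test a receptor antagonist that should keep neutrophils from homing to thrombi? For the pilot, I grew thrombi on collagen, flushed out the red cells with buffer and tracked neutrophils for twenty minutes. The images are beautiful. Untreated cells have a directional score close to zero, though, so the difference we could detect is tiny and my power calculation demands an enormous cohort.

Repeat the pilot before sizing anything, because flushing probably erased the behavior your antagonist should block. Upstream crawling depends on blood continuing to flow over growing thrombi, so stopping the pump also fails.

Stain hirudinated whole blood directly and perfuse it at 100 s⁻¹ for thirty unbroken minutes, filming the final twenty. Confirm that untreated crawlers favor upstream and stay nearer thrombi than matched random tracks. Include one flushed channel, since evidence on washing is sparse. Then base your calculation on the new control bias and the variability of paired drug-minus-vehicle differences.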